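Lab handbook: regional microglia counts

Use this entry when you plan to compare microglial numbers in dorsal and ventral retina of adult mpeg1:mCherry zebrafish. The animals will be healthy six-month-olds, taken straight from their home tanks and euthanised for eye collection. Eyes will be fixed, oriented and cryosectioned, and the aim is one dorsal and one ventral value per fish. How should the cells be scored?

These retinas are uninjured, so the reporter alone is adequate. It can miss macrophage-like cells one to three days after a destructive lesion such as ouabain, when counting needs L-plastin. In undamaged retina it labels all the L-plastin⁺ leukocytes.

1. Cut 5 µm sections through the dorsoventral axis and counterstain with DAPI. Each section then supplies both regions, handled identically.
2. Choose three or four non-adjacent sections per fish. This is a workable sample, and the spacing helps avoid scoring a cell twice.
3. Image both regions with the same settings, so that exposure does not create a difference.
4. Count nuclei surrounded by mCherry, using the same retinal layers throughout. Requiring a nucleus keeps stray processes out of the tally.
5. Divide by the length of retina examined and multiply by 100 to give cells per 100 µm, since fields vary in extent.
6. Average each region within each fish, because the animal is the replicate. Compare the paired values and report them as microglial counts.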